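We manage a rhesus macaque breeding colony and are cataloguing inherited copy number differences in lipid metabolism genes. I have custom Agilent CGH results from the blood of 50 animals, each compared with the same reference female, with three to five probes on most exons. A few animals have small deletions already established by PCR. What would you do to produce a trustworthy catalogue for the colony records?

Trust should come from how closely individual probes approach a whole-copy change. A high ADM-2 score can merely reflect a long stretch of slight bias, and your exon-sized variants will often score just over 6. Insisting on 8 can halve the genuine entries while leaving those stretches in.

Run ADM-2 at 6 with GC correction and centralization, without Fuzzy Zero. Admit segments as short as two probes if their mean log2 ratio lies beyond ±0.3. Then discard any in which fewer than a third of the probes attain +0.5 (gains) or −0.8 (losses). For segments of exactly three probes, ask for two.

Next, go through every animal's traces with a colleague, comparing candidates with the flanking baseline and searching the targets for events the software skipped. Confirm entries by qPCR before recording them.

I cannot vouch for these exact numbers in macaques, which makes your known small deletions valuable. Check that they survive and that disproved calls drop out, and soften the cutoffs if genuine signals are muted. Keep tumour and mosaic material out of this workflow.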